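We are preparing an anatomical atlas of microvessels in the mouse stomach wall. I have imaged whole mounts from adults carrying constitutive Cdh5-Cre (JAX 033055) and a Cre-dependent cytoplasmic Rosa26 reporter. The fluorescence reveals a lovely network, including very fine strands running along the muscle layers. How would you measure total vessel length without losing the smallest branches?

Some of those strands may be sensory axons. The stomach receives fibers from nodose and dorsal root ganglia, where this strain recombines in nearly every neuron, probably during embryonic development.

Counterstain for CD31 and sum the lengths of marker-positive tubes only. Add beta-III tubulin to identify nerve fibers. Axonal labeling is expected but not established, so also section both kinds of ganglia from several untreated adults and count the NeuN-positive cells carrying reporter. Until you have checked, assume that the fluorescent network includes nerves.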